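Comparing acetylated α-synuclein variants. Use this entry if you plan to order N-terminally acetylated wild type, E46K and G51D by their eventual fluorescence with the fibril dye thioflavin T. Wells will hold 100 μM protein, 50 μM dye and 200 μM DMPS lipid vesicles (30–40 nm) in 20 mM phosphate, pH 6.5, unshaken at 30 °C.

1. Record for 400 h. On DMPS, unacetylated E46K and G51D trail wild type at 100 h, then reach roughly 50 times its signal or more. If acetylated forms follow suit, which is unsettled, stopping early misranks them.
2. Include unacetylated E46K to show that late rises are detectable, and lipid-free wells as baselines.
3. Keep the gain low, because saturation resembles a plateau.
4. Check late risers for fibrils, and measure soluble protein for yield, which brightness cannot establish.
5. If nothing rises late, troubleshoot and repeat. Otherwise, report the 400 h order.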